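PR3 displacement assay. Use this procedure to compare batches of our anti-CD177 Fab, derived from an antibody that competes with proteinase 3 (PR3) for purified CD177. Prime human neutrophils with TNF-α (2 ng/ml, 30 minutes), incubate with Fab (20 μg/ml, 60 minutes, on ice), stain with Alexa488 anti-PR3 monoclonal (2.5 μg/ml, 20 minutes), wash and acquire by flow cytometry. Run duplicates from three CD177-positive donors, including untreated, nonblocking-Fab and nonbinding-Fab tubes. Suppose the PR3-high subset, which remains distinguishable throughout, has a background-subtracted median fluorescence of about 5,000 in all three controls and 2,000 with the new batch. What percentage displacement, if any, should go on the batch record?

Let's start with the arithmetic: the signal falls by 3,000 out of 5,000, or 60%. Before calling that displacement, we should ask whether PR3 could still be on the cell with its epitope hidden by the Fab. The Fab binds CD177, and its parent competes with PR3 for purified CD177, so a receptor should hold one or the other. Masking would require Fab and PR3 to sit together on most of the affected receptors, or Fab on one receptor to shield PR3 on a neighbour. The first runs against the competition result, and the second is a lot to ask of a small, monovalent fragment. The unchanged nonblocking-Fab tube also shows that simply coating CD177 doesn't obstruct staining.

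Next, does anything run out? At about 50 kDa, our Fab is 400 nM, and the detection antibody is about 17 nM. If we assume roughly 100,000 complexes per cell and one to five million cells per ml, we have about 0.2 to 1 nM of surface PR3. The Fab therefore outnumbers its target by hundreds or more and should strongly suppress rebinding. Even if all that PR3 came off and stayed in the tube, it would tie up only a few percent of the detection antibody, far too little to explain the drop.

What about time on ice? Losing 60% in an hour corresponds to a half-life of roughly 45 minutes, which is plausible for a protein complex in the cold. Cooling also limits internalisation and fresh PR3 release. We may not have reached equilibrium, so the remaining 40% could include both undissociated PR3 and PR3 held independently of CD177, but that doesn't undermine a fixed-time measurement.

We should record 60% displacement of surface PR3 in the PR3-high subset, calculated as 100 × (1 − 2,000/5,000), at 20 μg/ml Fab for 60 minutes on ice, with no displacement by either control Fab.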